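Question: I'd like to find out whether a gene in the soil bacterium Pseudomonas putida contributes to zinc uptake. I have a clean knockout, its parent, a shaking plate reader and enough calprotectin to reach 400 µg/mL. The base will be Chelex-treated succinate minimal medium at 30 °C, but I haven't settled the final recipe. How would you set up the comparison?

Best answer: Start with what your depletion steps take away besides their target. Cells with plenty of fuel can still be idled by the loss of some supporting material, and then seem less capable than they are. In fibroblasts, cutting glucose to favour a galactose tracer reportedly reduces lipid labelling, probably because synthesis itself goes undersupplied.

Both Chelex and calprotectin take manganese as well as zinc. If that stalls your parent strain, its advantage over the knockout shrinks, and you risk a false negative. The evidence comes from Acinetobacter and is uneven between labs, so P. putida needs its own test.

Aim to leave zinc alone in short supply. Restore 1 mM magnesium and 10 µM iron, bring calcium to about 0.7 mM, and run your main 0–400 µg/mL series with 25 µM MnCl₂ and no added zinc. Check first that both strains grow in this without calprotectin. Then compare it with manganese-free wells, and see whether 25 µM zinc repairs any knockout defect.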